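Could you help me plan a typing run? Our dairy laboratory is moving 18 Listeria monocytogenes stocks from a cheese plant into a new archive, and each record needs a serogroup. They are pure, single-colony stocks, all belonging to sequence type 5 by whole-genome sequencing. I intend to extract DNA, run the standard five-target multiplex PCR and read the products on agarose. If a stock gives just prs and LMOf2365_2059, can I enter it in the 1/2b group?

Yes, you can. Those two bands need confirmation when they are the only evidence of what an isolate is. Serotype 4b strains of ST782 and certain 1/2a strains give the same pair, because their marker genes no longer match their antigens. Your stocks, however, have been placed in ST5 independently of the PCR. That is an established 1/2b clone, so the ordinary reading applies.

1. Streak each stock and extract DNA from a well-separated colony. Carry the archive number through to the tube and the gel lane.

2. Set up your usual reaction for prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. Include known 1/2a, 1/2b, 1/2c and 4b strains, which between them show that every primer pair works, and a no-template control.

3. Run the products beside a size ladder and read the controls first. Repeat the run if an expected control band is missing or the blank contains a target product.

4. Check each sample for prs, the Listeria genus marker. A lane without it can't be scored, so repeat that extraction and reaction.

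5. Apply the usual key. With prs present, LMOf2365_2059 alone indicates the 1/2b, 3b and 7 group. LMOf2365_2059 with LMOf2365_1900 indicates the 4b, 4d and 4e group. The lmo0737 band alone indicates 1/2a or 3a, and lmo0737 with lmo1118 indicates 1/2c or 3c. If a stock gives an unexpected pattern, check its label and purity.

6. Enter the bands, PCR group and sequence type in their own fields, so that later users can see what supports the assignment.

You have no need to order antisera or sequence these stocks again. Enter each one that gives the expected two bands as "ST5, PCR group 1/2b, 3b, 7" and complete the archive.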